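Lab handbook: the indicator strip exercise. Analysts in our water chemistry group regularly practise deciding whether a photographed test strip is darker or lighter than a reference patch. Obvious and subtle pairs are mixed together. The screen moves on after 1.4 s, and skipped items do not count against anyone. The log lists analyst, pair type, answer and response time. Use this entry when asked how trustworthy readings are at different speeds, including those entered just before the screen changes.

Start by expecting almost no skips and accuracy that tapers from an early high to roughly a coin toss at 1.4 s. Obvious pairs should end up there too. Although skipping is free, people who know the pace can become less demanding as time drains away. The usual fixed-bound diffusion model, chopped at the limit, misses this and can put the final readings around twenty points too high.

1. Tally skips per analyst and pair type. Frequent skips mean you should not assume a chance endpoint.

2. Fit unbinned correctness using logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), with RT as response time. Hold b1 at zero or above so that hasty guesses are absorbed by the first segment. Try a grid of breakpoints a and keep whichever gives the smallest squared error.

3. Read each curve at 1.4 s and give the group mean with its confidence interval. Do not substitute the last bin, whose earlier answers pull the figure upward.

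4. Look for three signs at once: a sharp loss of accuracy, a finish near 50% and hardly any skips. Trial-to-trial differences in drift, the rate of evidence gathering, can explain the loss, but would generate too many skips before explaining that finish.

5. Fit models with and without a rising urgency signal shared by both accumulators. Give both variable drift to keep the contest fair. Let the data set the signal's offset and shape, because people need not save their hurry for the last instant.

6. Judge the models on skips and late accuracy as well as BIC. A good overall score can conceal a poor fit to the few slow readings.

7. Verify that the response times tail off smoothly, then run step 2 on data simulated with fixed bounds. The endpoint is partly projected, and this reveals whether the regression invents a fall to chance.

Not every laboratory finds this pattern, and its basis is motion judgment, so confirm it in your own log. Do not carry it over to newcomers, subsecond settings or limits far longer than people need.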